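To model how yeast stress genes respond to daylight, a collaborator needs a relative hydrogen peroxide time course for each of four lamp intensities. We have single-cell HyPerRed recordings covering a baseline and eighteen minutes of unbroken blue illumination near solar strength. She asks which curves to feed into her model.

Derive the input from baseline-normalized brightness: f = oxidation gain × unbleached fraction. Gain is capped near twofold while bleaching continues, so expect f to hold for approximately two minutes, then drop, faster under brighter lamps, although peroxide increases. Raw curves would drive her model backwards.

For peroxide-insensitive C199S, gain equals one. Record it identically at all four intensities. If both probes bleach alike, then

gain = f_HyPerRed/mean(f_C199S)

at each matching time and intensity. Supply this ratio, which converts the sensor's shallower decline into a rise. Check the plateau's duration in your recordings, since supporting evidence is sparse.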